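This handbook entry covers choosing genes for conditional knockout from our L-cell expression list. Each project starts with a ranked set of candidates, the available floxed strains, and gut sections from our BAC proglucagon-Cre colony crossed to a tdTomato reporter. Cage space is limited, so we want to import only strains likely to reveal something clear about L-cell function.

1. Use adult sections, because this driver also labels hormone-negative villus mesenchyme that only becomes evident after birth.
2. Stain for GLP-1, vimentin and α-smooth muscle actin, because endocrine, neuronal and leukocyte markers leave that population unidentified.
3. Make lamina propria counts a main readout, since epithelial counts hide these spindle-shaped cells.
4. Measure each candidate's expression in separated stroma and epithelium, since stromal deletion can apparently produce phenotypes, though evidence covers just one tumour suppressor.
5. Favour genes absent from stroma. Otherwise, budget for an epithelium-restricted cross to establish which compartment matters.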